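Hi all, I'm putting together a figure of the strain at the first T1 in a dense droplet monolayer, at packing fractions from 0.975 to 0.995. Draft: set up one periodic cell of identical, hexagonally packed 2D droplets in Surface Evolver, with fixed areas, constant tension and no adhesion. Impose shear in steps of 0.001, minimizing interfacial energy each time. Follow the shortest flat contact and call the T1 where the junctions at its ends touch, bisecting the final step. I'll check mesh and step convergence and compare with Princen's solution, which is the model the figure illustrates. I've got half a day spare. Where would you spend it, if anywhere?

Princen's solution describes identical two-dimensional droplets on a hexagonal lattice, with fixed areas and constant tension, sheared slowly enough to remain in equilibrium. The draft has those same ingredients, and minimizing at each step supplies the quasistatic limit. A real monolayer would bring disorder, wall drag and three-dimensional curvature, but the figure illustrates the model, so those are outside its claim.

Does the T1 criterion hold across this range? It needs flat contacts separating distinct three-sided junctions. Hexagonal disks first touch at a packing fraction of about 0.907, and near that value the contacts are tiny. At 0.975 they already occupy roughly half the corresponding dry hexagon's edge, and at 0.995 roughly three quarters. There is a clear contact to follow throughout.

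Could the dry-foam definition be slipping in? Waiting for the junction centers to coincide would overestimate the strain, since the junctions have finite size. But the draft stops when they touch, which is when the flat contact vanishes and two triangular borders merge. With no adhesion, there is no finite contact angle to alter that geometry. Stopping there also means that Evolver need not handle the subsequent rearrangement.

Is one periodic cell too restrictive? It excludes localization and other motions spanning several droplets, which would matter for predicting a large, disordered sample. Princen imposes the same periodicity, however, so a larger cell would add nothing to this comparison. The threshold also depends on shear direction, but a mismatched orientation would show up against the analytical curve.

That leaves numerical error, most plausibly from resolving the small borders at 0.995 and the last remnant of the contact. Mesh convergence already addresses that, while bisection and step convergence prevent the 0.001 increment from setting the answer. The analytical comparison then provides an independent test of the whole setup.

I would not spend the half day on anything extra. Run the calculation as drafted and make the figure.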